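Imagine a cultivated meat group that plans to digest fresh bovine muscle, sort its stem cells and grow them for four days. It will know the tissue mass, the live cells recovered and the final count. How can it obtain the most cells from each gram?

Output per gram equals live yield times fold expansion, and isolation affects both. In adult mice, dissociation activates p38 and JNK, and ordinary isolation gives lower values than isolation with SB202190 plus SP600125. Other targets may contribute, so substitutes might fail. In cattle, the benefit needs checking.

Split several animals' samples between matched DMSO and 10 µM SB202190 plus 2.5 µM SP600125 through digestion, staining and sorting, with tenfold less at harvest and in washes. Keep digestion and gates identical, then grow equal numbers without drugs. Adopt the pair if output consistently rises.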